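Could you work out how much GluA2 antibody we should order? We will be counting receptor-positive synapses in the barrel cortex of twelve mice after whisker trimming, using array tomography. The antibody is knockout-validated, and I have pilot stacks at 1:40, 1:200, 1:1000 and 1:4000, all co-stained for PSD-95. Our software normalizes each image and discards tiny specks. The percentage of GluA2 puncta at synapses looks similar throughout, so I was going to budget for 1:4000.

Your percentage counts only puncta that remain detectable. With normalized, size-filtered detection, dilution removes synaptic and nonsynaptic puncta roughly together, so 1:4000 could look equally specific while missing half or more of your synapses. Before ordering, divide the number of GluA2 detections overlapping PSD-95 by the imaged volume in each pilot stack, keeping one probability cutoff. Take the greatest dilution that preserves this density, accepting a loss only for a substantially better percentage. Then divide your total staining volume by that dilution factor to get the amount of stock to order.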